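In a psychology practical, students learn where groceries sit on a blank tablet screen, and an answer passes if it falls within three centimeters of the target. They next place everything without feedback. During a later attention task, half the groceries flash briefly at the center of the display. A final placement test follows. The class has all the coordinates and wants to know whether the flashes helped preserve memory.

**1. What would a flash preserve?**

It would presumably preserve the student's own version of the location. The wide pass zone leaves small offsets uncorrected, these tend to persist, and a central flash supplies nothing to correct them.

**2. Why is final error insufficient, even with baseline error as a covariate?**

Errors have no direction. A lemon placed two centimeters left of target and later two centimeters right scores exactly like one that never moved. Its drift, the distance between its two placements, is four centimeters. Calculate this for every item as sqrt((x2 − x1)² + (y2 − y1)²).

**3. How should the class test for preservation?**

They should name drift as primary beforehand, discard likely baseline guesses, and match flashed and unflashed items on baseline error. Before separating conditions, they should verify that mean drift is below mean final error for most students, reverting to error otherwise. They then test whether unflashed minus flashed drift, averaged within each student, differs from zero. Positive differences indicate preservation. Accuracy belongs alongside, because stable answers may be wrong and drift's sensitivity advantage is unconfirmed.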